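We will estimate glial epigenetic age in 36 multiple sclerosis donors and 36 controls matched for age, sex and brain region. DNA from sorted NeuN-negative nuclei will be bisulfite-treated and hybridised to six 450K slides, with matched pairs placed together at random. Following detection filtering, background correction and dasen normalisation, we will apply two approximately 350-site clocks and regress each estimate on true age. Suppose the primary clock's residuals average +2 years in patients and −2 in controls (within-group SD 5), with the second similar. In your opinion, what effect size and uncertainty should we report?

The 72 samples fill six 12-position slides, and slide effects can shift clock estimates. Here, however, each matched pair shares a slide, so those shifts fall equally on patients and controls and cannot plausibly create the gap.

Report epigenetic age in NeuN-negative nuclei as 4 years higher in patients, adjusted for true age. The standard error is 5 × √(2/36), or about 1.2 years, giving a 95% confidence interval of roughly 1.6 to 6.4 years and a standardised difference of 0.8. Use the within-pair differences for the final interval, which may be narrower. Present the second clock as supporting evidence from the same donors.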